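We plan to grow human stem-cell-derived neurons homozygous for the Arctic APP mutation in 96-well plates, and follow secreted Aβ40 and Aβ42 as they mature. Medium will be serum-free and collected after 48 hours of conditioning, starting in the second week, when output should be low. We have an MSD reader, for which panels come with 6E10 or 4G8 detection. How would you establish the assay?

Your cells will secrete a scarce analyte with a substitution inside one candidate antibody's epitope. Knowing where a substitution falls tells you that binding might change. It cannot tell you which complete assay will see less material, because background, accessibility and the mixture of peptide forms all contribute.

The affected antibody here is 4G8, so it would be natural to buy 6E10 untested. Should that prove the less sensitive panel, your early wells could look empty, and you would date the onset of secretion too late.

There is reason to take this seriously: in young homozygous Arctic mouse brain, 4G8 appears to be the more sensitive panel. That ranking is sparsely documented and unexplained, and may not hold in medium. Settle it by pooling some early medium and running the same dilution series on both panels, with standards in a matching proportion of unconditioned medium. Synthetic peptide alone won't rank them. Adopt whichever quantifies the most dilute sample while retaining linearity and spike recovery, assessing Aβ40 and Aβ42 individually. Before quoting absolute secretion rates, calibrate that panel with the corresponding Arctic peptides.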